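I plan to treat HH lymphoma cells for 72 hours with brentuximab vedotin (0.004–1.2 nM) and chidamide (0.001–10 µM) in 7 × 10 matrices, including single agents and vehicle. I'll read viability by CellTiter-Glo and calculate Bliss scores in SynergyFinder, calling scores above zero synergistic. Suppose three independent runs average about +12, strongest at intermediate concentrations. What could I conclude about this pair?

If this result later proved misleading despite clean controls, I would first suspect the readout. CellTiter-Glo measures ATP, and both mitotic arrest and HDAC inhibition can change ATP per cell. However, the single-agent wells already capture those changes, and independent proportional effects are built into the Bliss expectation. A false score would need a combination-specific ATP drop without any corresponding reduction in viable cells. That is possible, but seems unlikely to explain most of the signal after 72 hours with these drugs.

I would also question the zero cutoff, since noise alone can produce slightly positive scores. Here, though, the average is about 12 percentage points more inhibition than independence predicts, across three runs, which exceeds the customary guide of 10. A peak at intermediate concentrations also makes sense, because low doses do little and high doses leave little room for excess inhibition.

I would conclude that brentuximab vedotin and chidamide show moderate Bliss synergy in reducing HH cell viability at 72 hours, strongest at intermediate doses. I would report that region alongside the overall score. The result supports following up the pair, although it doesn't establish the mechanism, distinguish killing from arrest, or demonstrate benefit in patients.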